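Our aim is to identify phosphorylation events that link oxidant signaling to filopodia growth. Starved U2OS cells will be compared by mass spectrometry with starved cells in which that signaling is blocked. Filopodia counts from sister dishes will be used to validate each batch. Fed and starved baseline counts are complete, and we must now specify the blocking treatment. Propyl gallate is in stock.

Ordinarily an antioxidant would define the blocked group, but 20 µM propyl gallate boosts starvation-induced filopodia, probably by mimicking superoxide dismutase and supplying extra extracellular H₂O₂. Our phosphorylation contrast could therefore run backward.

We will block with 60 µg/mL catalase throughout the two-hour starvation. Before submitting lysates, we will require that catalase lowers counts and that two hours of 0.2 mM H₂O₂ raises them in fed cells. Because evidence for the mechanism is thin, we will also check that catalase erases the propyl gallate boost, using matched ethanol controls.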